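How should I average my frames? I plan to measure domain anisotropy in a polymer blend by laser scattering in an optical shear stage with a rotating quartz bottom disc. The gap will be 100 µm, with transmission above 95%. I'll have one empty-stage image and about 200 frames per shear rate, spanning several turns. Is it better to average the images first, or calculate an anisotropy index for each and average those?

Multiple scattering is the standard concern with blends, but at that transmission it should be minor.

More relevant is that your frames look through many parts of a window, while your background looks through one. Stray scattering adds light, so it doesn't cancel on averaging as random noise does. If it also varies with position, subtracting one reference removes too much from some frames and too little from others.

Glass rheometer fixtures can produce thin streaks perpendicular to flow that appear and disappear with rotation, even under crossed polarizers. Your disc moves through the beam in the same way, so I would suspect it too, though the evidence comes from a different instrument. If your background happens to fall on a clear patch, either averaging order could overstate how far the domains stretch along flow.

Settle that before choosing. Image the empty stage at several angles around a full turn, keeping the beam position, exposure, gain and any polarizers as they will be for the blend. If streaks appear, clean the windows and optics and look again. Size a mask from whatever remains in the blanks, and apply it to every frame at every rate, storing those pixels as missing rather than zero. Leave streaks unmasked unless the blanks implicate them, because stretched domains make real ones. Then average the steady-state frames, calculate the azimuthal profile in a fixed q band, and state which sectors you excluded.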